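Can a control be highly reproducible and still be wrong? Bacteria in an iron-uptake assay should struggle without an added iron carrier. But casamino acids, a protein digest used to enrich the medium, can deliver iron through an unidentified compound. The controls then thrive, concealing a test carrier's benefit.

Similarly, a translation mixture built from purified parts should lack the activity of a kinase that was left out. That activity nevertheless enters as an impurity in other proteins. Each omission is undone by another ingredient, every time the experiment is repeated.

Exercise.

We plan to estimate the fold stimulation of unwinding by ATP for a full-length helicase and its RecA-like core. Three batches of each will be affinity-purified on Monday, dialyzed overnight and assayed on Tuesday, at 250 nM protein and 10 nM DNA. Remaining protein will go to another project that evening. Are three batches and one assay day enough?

Solution. Every batch shares a route by which the omitted ingredient could enter. The enzyme stock, like the digest or the impure proteins, may feed the blank. That inflates the denominator, so three batches could agree closely on a stimulation that is far too small.

Extend the schedule before adding replicates. A truncated core can unwind without added ATP after overnight dialysis, probably using co-purified nucleotide, even though the full-length protein doesn't. On Tuesday, compare A260/A280 for all six preparations, and keep the protein. Redialyze any that approach 1 until they level off near 0.6. Book a second session to test original and redialyzed samples at equal concentrations, with and without ATP. Calculate stimulation from depleted protein, and reserve nuclease or passive-melting explanations for activity that survives depletion.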